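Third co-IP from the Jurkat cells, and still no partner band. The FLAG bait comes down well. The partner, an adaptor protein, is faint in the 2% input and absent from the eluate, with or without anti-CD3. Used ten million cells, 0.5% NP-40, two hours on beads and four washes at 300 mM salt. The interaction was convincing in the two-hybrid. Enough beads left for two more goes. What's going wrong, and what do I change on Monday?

My best bet is that the 300 mM washes are stripping off a partner that was scarce to begin with. Adaptor interactions are often weak and short-lived, and if 2% input is faint, recovering 0.5% would be invisible. The next possibility is that binding needs a phosphorylation that you are losing or missing, although a standard two-hybrid hit argues somewhat against a phosphotyrosine requirement.

On Monday, use 50 million cells per condition in 1 ml of lysis buffer with 150 mM NaCl and 0.5% NP-40. Include protease inhibitors, 1 mM activated orthovanadate and 10 mM sodium fluoride. Compare resting cells with two minutes of anti-CD3 at 37°C, and include stimulated cells without FLAG bait, since gentler washing raises background. Bind for one to two hours at 4°C, then do three quick, cold washes at 150 mM salt with 0.1% NP-40. Elute with 3xFLAG peptide at 150 µg/ml, or with nonreducing sample buffer, to limit antibody chains that could hide the partner, and load nearly all of it. About 10 µl of packed beads per sample is usually enough, which may stretch your supply.

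Save the lysis pellet, flow-through and first wash, and check phospho-ERK in the input to confirm stimulation. If the partner is mostly in the pellet, extraction is the problem, so add 60 mM octyl glucoside next time. If it is barely visible anywhere, you need a better antibody or an HA-tagged version. You can settle both points on spare lysate before using any beads.

If the partner is soluble and detectable but still doesn't come down, spend the last go on crosslinking. Treat PBS-washed cells with 1 mM DSP for 30 minutes at room temperature, quench with 20 mM Tris for 15 minutes, and reduce the eluate before loading. Should that fail too, try moving the tag to the other end or proximity labeling, bearing in mind that a two-hybrid interaction may not occur in T cells.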